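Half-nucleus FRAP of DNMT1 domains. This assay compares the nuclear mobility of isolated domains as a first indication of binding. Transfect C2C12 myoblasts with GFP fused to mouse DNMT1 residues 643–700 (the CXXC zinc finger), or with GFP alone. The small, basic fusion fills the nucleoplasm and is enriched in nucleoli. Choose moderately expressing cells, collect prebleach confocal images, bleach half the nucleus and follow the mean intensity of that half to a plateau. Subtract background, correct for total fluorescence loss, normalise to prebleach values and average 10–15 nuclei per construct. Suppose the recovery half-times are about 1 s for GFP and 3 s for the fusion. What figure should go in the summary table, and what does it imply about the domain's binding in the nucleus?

Let's follow one fusion molecule. Before we bleach, it has spent hours diffusing, touching chromatin and visiting nucleoli. At roughly 34 kDa it can also leak through nuclear pores, but that takes minutes, so the nucleus is effectively closed during our recovery. Bleaching darkens its GFP, and a brief pulse should leave the binding equilibrium essentially intact. Its extra mass over GFP should slow it by only about 10%, far short of threefold, so something is holding it up.

Now it enters a nucleolus, where a basic peptide can stick to RNA without recognising CpG at all. Our half-nucleus mean counts that delay along with any time on DNA. Could nucleoli explain everything? With rapid exchange, threefold slowing needs about two thirds of the molecules held at any moment. If, as a rough estimate, nucleoli occupy a tenth of the volume and are two to four times brighter, they hold only 20–30%. Even with slow exchange, that pool would take us from 1 s to about 2 s at most. Nucleoli probably contribute, but unless they are much brighter than that, we also need interactions in the nucleoplasm. We can check by measuring the two compartments separately in the existing images.

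Finally, our molecule must travel several micrometres to reach the bleached half, probably binding and letting go many times. We are therefore timing the whole journey, and cannot read off how long one binding event lasts.

We should enter a half-time of about 3 s, beside 1 s for GFP, labelled as apparent half-nucleus recovery including nucleoli. The roughly threefold slowing is a sound first indication that the domain binds nuclear components transiently. It does not give an affinity or residence time, and attributing it to CpG DNA would need a further comparison, such as a DNA-binding mutant.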